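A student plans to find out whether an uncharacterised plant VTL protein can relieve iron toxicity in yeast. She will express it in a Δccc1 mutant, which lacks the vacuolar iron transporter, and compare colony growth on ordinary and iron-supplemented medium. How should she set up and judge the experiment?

Which host should she choose? She should use DY150 Δccc1, a W303 derivative. Medicago VTL4 and VTL8 rescue that mutant but show no rescue in BY4741, so taking whichever knockout is handy can hide activity.

What counts as rescue? On inducing plates with 5 mM FeSO4, her construct should reproducibly outgrow the empty-vector mutant, with similar growth when no iron is added. Partial recovery counts.

What if she tries BY4741 and sees nothing? That result is inconclusive. She should retest with both backgrounds side by side, ideally including VTL4 or VTL8.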